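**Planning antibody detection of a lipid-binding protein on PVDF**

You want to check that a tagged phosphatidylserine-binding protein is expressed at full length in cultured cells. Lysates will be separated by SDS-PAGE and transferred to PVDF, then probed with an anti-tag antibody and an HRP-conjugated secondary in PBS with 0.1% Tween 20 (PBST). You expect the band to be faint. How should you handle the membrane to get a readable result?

Most people would block the membrane first and then add the antibody, and that is correct here.

Blocking first causes trouble in protein lipid overlays, where lipids are hand-spotted on PVDF and a protein must bind to them. Those spots can turn out faint, erratic or missing, so the dried membrane goes straight into blocker plus protein for 1.5 hours. Your membrane carries proteins transferred from a gel, which makes this a western blot. Although the target binds a lipid, there are no lipid spots to cover or wash off. Blocking beforehand occupies free membrane that would otherwise take up antibody and raise the background.

1. Run the lysates beside a size marker, a sample known to contain the tag, and lysate from cells without the construct.
2. Wet the PVDF in methanol, equilibrate it in transfer buffer, and transfer the proteins.
3. Check the transfer with a reversible stain such as Ponceau S, then rinse the stain away. Keep the membrane wet.
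4. Block in fresh 5% skimmed milk or 3% BSA in PBST for one hour at room temperature, with rocking.
5. Add primary antibody at the supplier's recommended dilution in blocking buffer, for one hour at room temperature or overnight at 4 °C.
6. Wash four times for 10 minutes each in PBST.
7. Incubate with the secondary antibody in blocking buffer for one hour at room temperature, and repeat the washes.
8. Add chemiluminescent substrate and take several exposures, choosing one that is not saturated.
9. Look for a band at the expected size that is absent from the cells without the construct.

A faint band calls for checking the amount loaded, the transfer and the antibody dilution, using the positive control to separate low expression from poor detection. Keep the separate blocking step and run the western as usual.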